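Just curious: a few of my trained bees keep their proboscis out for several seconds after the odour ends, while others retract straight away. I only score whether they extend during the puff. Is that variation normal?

Yes, that's normal. Bees differ in how long they hold the proboscis out, depending partly on hunger, sucrose responsiveness and probably how strongly they expect the reward. Sugar usually arrives around the end of the odour in training, so lingering then makes sense.

Scoring extension during the puff is standard, so carry on with the same window and criterion for every bee. Just make sure the proboscis is back in before the next trial starts, so that you're counting a fresh response.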